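Read hastily, the malformed particles of certain HIV integrase mutants prove that integrase must bind RNA. However, the altered surface also binds the host protein INI1. Both contacts disappear together, and the mutants cannot tell us which one maturation needs.

The scaffold TKS5 sets a similar trap. A double mutation aimed at lipid binding keeps it off endosomes, but chiefly by disrupting association with a protein there. In each case, an unmeasured second loss swells the apparent importance of the first.

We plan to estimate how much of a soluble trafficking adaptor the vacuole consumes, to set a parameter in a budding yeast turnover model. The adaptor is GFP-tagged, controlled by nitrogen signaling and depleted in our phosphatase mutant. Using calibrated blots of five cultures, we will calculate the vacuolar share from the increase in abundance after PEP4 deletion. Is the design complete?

| Change | Function credited | Also lost |
|---|---|---|
| Integrase mutations | RNA binding | INI1 binding |
| TKS5 double mutation | Lipid binding | Protein association |
| PEP4 deletion | Digestion of the adaptor | Possibly the signal destabilizing it |

The first two overlaps are established, whereas the third is a hypothesis about cell physiology. Still, any indirect recovery would enter the model as vacuolar consumption, making the parameter too large.

Indeed, abundance can approach wild type after PEP4 deletion with no detectable vacuolar delivery. Before fitting anything, use CMAC staining to locate the recovered adaptor. In cells retaining Pep4, look for luminal fluorescence and measure free GFP / (free GFP + full-length fusion), which should rise in the mutant and fall without Pep4. Test mobility differences by phosphatase treatment. If the rescued adaptor is cytoplasmic or less phosphorylated, label the parameter "Pep4-dependent loss, possibly indirect" and assign it no compartment.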